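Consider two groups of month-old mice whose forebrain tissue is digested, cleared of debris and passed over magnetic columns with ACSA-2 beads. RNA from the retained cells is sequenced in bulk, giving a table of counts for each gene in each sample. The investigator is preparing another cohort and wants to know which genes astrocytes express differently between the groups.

Let f be the share of RNA contributed by oligodendroglia. Ignoring other contaminants, a gene with level A in astrocytes and L in oligodendroglia is measured as

M = (1 − f)A + fL.

Even when neither cell type changes, the groups differ by ΔM = Δf(L − A). We therefore need f to be small and similar across groups.

ACSA-2 selection does not ensure this. Around a third of its yield can be O4-positive, probably because some oligodendroglia display its target, ATP1B2. A magnet cannot distinguish two bead-coated cells, so separation requires a different marker, used while astrocytes are still unlabelled.

The procedure follows directly. Incubate with anti-O4 beads, run a column, and keep the flow-through and washes. Then label that fraction with ACSA-2 beads and select it on fresh columns. Expect astrocytes to go from roughly 60% to 85% of cells, with about 6% still O4-positive.

These values are provisional, so verify them by staining a split preparation sorted with and without depletion. Because f stays above zero, measure O4 in each group and interpret myelin hits cautiously.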